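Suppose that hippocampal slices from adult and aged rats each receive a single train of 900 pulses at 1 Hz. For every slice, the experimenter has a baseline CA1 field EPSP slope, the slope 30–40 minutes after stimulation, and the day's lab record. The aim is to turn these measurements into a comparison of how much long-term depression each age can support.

Define the observed depression as L = 100 × (1 − later slope / baseline slope). Since LTD emerges gradually after slicing, write L(t) = C × f(t) as a simple description. Here t is the time from dissection to train, C is capacity, and f rises from zero toward one.

At a shared time, the ratio between ages is

L_aged / L_adult = (C_aged / C_adult) × (f_aged(t) / f_adult(t)).

Matching t removes the last factor only if both ages have progressed equally far. Aged tissue is slower, however, and near four hours that factor can be a half or less. Equal capacities then look like a large deficit. Pooling across times merely blends different biases.

The factor approaches one when both curves plateau, which gives the procedure. Log the dissection, start trains about 5–7 hours later, and balance t between ages. Plot L against t over a wider pilot range to verify that both curves have flattened, since those hours are one laboratory's estimate. Then compare L within that window, with slices nested in animals.

This isolates capacity in the slice. Whether early or late values better describe the intact brain remains unknown.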